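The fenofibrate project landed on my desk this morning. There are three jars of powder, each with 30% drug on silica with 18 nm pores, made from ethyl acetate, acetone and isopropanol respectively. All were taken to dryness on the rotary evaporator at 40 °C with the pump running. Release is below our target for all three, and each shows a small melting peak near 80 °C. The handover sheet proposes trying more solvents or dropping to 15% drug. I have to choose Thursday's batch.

I should stay at 30% and boil off ethyl acetate at atmospheric pressure, saving the vacuum for final drying. All three jars share a cool evaporation, which can matter more than the solvent and can cost around twenty percentage points of release. Their melting peak suggests crystals outside the pores. The likely cause, though unproven, is that cool solution saturates before the drug is adsorbed. A hotter bath with the pump on would leave the liquid boiling cool.

On Thursday I'll dissolve 2.4 g of fenofibrate in 100 mL, add 5.6 g of silica and rotate at about 50 rpm, vented, with the liquid boiling at 77 °C. Once no liquid shows, within roughly half an hour, I'll dry below 10 mbar for 30 minutes and test for residual solvent.

I'll judge it against the old ethyl acetate jar by two hours of non-sink dissolution, with calorimetry and diffraction now and after storage. These pores should accommodate 20–30%, so I'll cut the loading only if the hot batch also disappoints.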